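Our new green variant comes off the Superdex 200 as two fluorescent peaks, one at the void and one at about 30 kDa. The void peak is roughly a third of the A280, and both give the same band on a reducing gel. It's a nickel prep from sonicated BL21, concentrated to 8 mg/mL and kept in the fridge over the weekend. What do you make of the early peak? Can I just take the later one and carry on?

The early peak is most likely soluble aggregate of your green protein, and yes, you can take the later one, provided it stays monomeric. About 30 kDa is right for a monomer, while the void on a Superdex 200 means roughly a megadalton or more, far beyond a simple dimer or tetramer. Its fluorescence shows that at least some of it is folded. Scattering inflates A280, so you may be losing less than a third.

My first suspect is the weekend at 8 mg/mL, especially if it was still in imidazole elution buffer. Next time, run the column on the day of the nickel prep and concentrate only as far as you need, mixing between short spins. The second possibility is that it came out of the cells that way, with folded protein stuck to itself or caught up in misfolded material, nucleic acid or membrane fragments. Sonication may break such aggregates into pieces too small to pellet. For that, express at 18 to 20 °C, add nuclease, clear at 20,000 g or more for 30 minutes, and wash the resin with 500 mM NaCl. The third is disulfide linking, which your reducing gel would hide. If the variant has exposed cysteines, run a nonreducing lane, and add 0.5 to 1 mM TCEP if you see a ladder.

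For now, pool the centre of the late peak and take a spectrum of both peaks. An A260 above A280 in the void suggests nucleic acid, and a low ratio of chromophore absorbance to A280 suggests misfolded protein or other passengers. Then reinject some of the pool straight away, and some after a few days in the fridge at 8 mg/mL.

If both give one peak, the aggregate probably arose earlier in the prep and you can carry on. If the void returns, keep the protein at 1 to 2 mg/mL and snap freeze aliquots with 10% glycerol. Either way, compare it with the parent before using it as a fusion tag, since the variant itself may be sticky. Sonication doesn't always mask poor solubility, so check by splitting a culture of each between sonication and the mild detergent B-PER. If only the variant needs sonication to reach the supernatant, suspect aggregation in the cells.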